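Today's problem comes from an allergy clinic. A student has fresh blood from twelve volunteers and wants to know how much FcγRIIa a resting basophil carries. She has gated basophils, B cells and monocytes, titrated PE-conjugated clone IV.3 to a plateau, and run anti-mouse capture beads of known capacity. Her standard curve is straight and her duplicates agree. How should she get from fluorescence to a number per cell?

You will want to read it off the curve, but consider what the antibody has bound. At saturation, IV.3 also binds FcγRIIb, and basophils carry roughly ten times more IIb than IIa. If just a tenth of that IIb were labeled, her answer would double. Diluting IV.3 would undercount IIa, and background subtraction cannot remove real binding.

So she must stain again, covering IIb in every measurement tube. She keeps washed cells on ice with azide and adds a validated Fc block, such as Human TruStain FcX. That limits Fc-mediated binding only. Next comes the essential step: unlabeled 2B6, an anti-FcγRIIb antibody, in its aglycosylated N297Q form, at 10 µg/mL for about 15 minutes. Without washing, she adds saturating IV.3 and gating antibodies for about 20 minutes, then washes cold.

Now she fits log bead capacity against log fluorescence, converts her signals, subtracts the converted fluorescence-minus-one background, and reports antibody-binding sites per cell.

Laboratories disagree about this cross-reaction, so check it yourselves. With 2B6, B cells should fall nearly to background while monocytes barely move.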